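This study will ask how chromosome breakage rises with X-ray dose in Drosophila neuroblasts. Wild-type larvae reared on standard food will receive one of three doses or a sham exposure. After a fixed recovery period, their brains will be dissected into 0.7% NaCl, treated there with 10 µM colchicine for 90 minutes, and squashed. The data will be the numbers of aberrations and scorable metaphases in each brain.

A hasty analysis would pool all metaphases and overstate precision, since cells from one brain are not independent replicates. We will treat the brain as the unit, score coded slides, and model aberration counts against dose, allowing for the number of metaphases scored and for variation among brains.

We have considered whether the arrest requires special handling. Colchicine leaves spindles in about two fifths of mitotic cells when brains of the pyridoxal kinase mutant dPdxk¹ are incubated in 1% glucose. Work combining sugar with pyridoxal phosphate deficiency therefore needs tubulin staining, followed by tyrosine and a breakage comparison if spindles survive. Our brains are wild type and will sit in saline without added sugar, where standard colchicine removes spindles. Whatever mechanism underlies that resistance, the conditions that call for those steps are absent.

We will therefore use the ordinary colchicine treatment at every dose, without tyrosine or additional staining, and report aberrations per metaphase with confidence intervals.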